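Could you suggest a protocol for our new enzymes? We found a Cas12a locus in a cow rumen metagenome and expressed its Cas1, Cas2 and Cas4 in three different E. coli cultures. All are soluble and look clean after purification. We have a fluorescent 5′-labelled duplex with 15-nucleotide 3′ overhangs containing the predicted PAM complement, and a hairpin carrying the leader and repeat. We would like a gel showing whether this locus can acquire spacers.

A product band appears after two events: Cas4 shortens the overhangs, and Cas1–Cas2 joins the shortened DNA to the target. In type V-A systems like yours, separately purified Cas1 can switch off the first event. A tube containing everything may therefore show no integration although every protein is healthy. This is known only qualitatively from Francisella, and some type I Cas4 proteins actually require Cas1, so make order of addition your main variable.

1. Work in 20 mM HEPES (pH 7.5) with 25 mM KCl, 10 mM MgCl₂, 10% DMSO, 0.01% Tween 20 and 1 mM DTT. Without reductant, expect inactive Cas4.
2. Expose 10 nM duplex to several Cas4 concentrations around 5 µM, sampling over time. Nanomolar enzyme will probably do too little, while too much can consume the DNA. Pick a condition where a shortened band lasts.
3. For the staged reaction, keep Cas1 and Cas2 out while Cas4 works, starting with 30 minutes at 18 °C. Then supply 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, and allow 30 minutes at 30 °C.
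4. In parallel, run one tube with all proteins present from the start and another lacking Cas4.
5. Quench with EDTA and proteinase K, and look for half-site and full-site products on a denaturing gel.
6. Test Cas1–Cas2 alone on a pre-trimmed duplex, 27–29 nucleotides overall with overhangs of 4–6.
7. Examine Cas4 cleavage with and without Cas1, and include a catalytically dead Cas4 to reveal contaminating nucleases.

If cleavage disappears when Cas1 is present and only the staged tube integrates your long substrate, keep the staged protocol. If cleavage needs Cas1, keep the proteins together. You could also express and purify all three as one complex. Whichever route works, sequence the junctions before saying that the PAM was removed correctly.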